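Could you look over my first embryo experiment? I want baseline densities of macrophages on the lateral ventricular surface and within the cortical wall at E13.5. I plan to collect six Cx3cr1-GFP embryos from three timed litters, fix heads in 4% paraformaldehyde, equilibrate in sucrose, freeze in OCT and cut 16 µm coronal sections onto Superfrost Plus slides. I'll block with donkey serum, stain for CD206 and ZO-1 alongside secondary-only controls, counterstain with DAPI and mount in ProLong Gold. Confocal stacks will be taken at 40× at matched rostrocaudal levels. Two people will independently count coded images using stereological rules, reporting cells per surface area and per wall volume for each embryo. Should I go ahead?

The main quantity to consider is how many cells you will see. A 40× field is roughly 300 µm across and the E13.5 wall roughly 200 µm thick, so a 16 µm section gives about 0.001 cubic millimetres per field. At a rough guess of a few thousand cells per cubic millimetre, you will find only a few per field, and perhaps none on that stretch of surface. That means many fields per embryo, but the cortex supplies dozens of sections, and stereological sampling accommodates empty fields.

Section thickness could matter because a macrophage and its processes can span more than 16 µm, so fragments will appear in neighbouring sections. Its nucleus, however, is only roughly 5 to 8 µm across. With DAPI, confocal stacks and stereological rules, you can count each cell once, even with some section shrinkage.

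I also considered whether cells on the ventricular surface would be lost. What holds them once the section is cut? A cell in the wall has fixed tissue all around it, but a surface macrophage has one small contact and open lumen elsewhere. The intact head protects it only until sectioning, and OCT dissolves in the first wash. At 16 µm, the blade may even separate the cell body from its attachment. Such cells could then wash off or settle elsewhere on the glass during staining.

With so few per field, losing even one here and there matters. Your wall counts could be sound while the surface density came out too low, and neither coded images nor stereology can recover missing cells. I cannot predict the size of the loss, but it would bias one of your two main measurements. Staining bare floating slices would leave the same surface exposed, so it needs support that lasts through the washes.

I would change the preparation. Embed the fixed brain unopened in agarose, cut vibratome slices about 500 µm thick, and cover each with fresh agarose before staining it within the gel. Use a spare embryo to confirm antibody penetration, then count both populations away from the cut faces, where labeling is even.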